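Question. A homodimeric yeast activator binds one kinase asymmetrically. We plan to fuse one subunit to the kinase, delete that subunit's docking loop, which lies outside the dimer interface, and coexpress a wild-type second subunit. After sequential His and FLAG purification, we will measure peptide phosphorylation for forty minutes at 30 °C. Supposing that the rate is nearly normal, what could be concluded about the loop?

Model answer. The sample's composition is selected at one time and its activity measured at another, with one component free to move in between. Unstabilised material keeps changing, so later forms can replace the intended one. Thawed, unfixed brain does this in a warm staining bath: it digests itself, probably before the stain arrives, and shows too few neurons.

Here the mobile component is the unfused subunit. If it leaves and pairs with another like it, the resulting wild-type dimer might stimulate the kinase, making an essential loop seem unnecessary.

That is only a suspicion for this kinase, but partner contacts can hold an entire assembly together, so even a deletion outside the dimer interface can undo it after purification. Examine the mutant itself by size exclusion with multiangle light scattering, in assay buffer at 30 °C, looking for free dimer and oversized assemblies. Call that loop dispensable only if the complex remains one species of the correct mass, without exchanging subunits.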